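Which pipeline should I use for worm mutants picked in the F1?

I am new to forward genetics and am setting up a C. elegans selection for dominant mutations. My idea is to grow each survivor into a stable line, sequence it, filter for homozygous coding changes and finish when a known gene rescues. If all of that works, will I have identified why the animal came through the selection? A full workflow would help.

Every newly induced mutation is heterozygous in an F1, and two recessive mutations in different genes can produce a phenotype together in that state. For example, worms heterozygous for loss of both csnk-1 and a dual oxidase complex gene survive excess iodide, while the single heterozygotes do not.

Selfing then halves heterozygosity each generation, and unbalanced lethal or sterile alleles decline. Your line can end up homozygous for one mutation and missing the other, so rescue can succeed without explaining the founder. The evidence for this loss is one isolate with closely linked mutations and an inferred founder genotype. For other screens, or unlinked or nonessential partners, regard it as an open possibility.

The first three steps matter most.

1. Freeze and sequence the earliest descendants, before backcrossing.
2. Keep heterozygous calls, even for a line that breeds true. A homozygous filter discards any recessive lethal partner.
3. Make the leading allele by CRISPR in a clean background, and test heterozygotes and homozygotes under the original selection. If only homozygotes pass, the allele is recessive and you still need to explain the founder.
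4. To find a partner, map the trait, knock down each candidate in the interval by RNAi in wild type, and score your phenotype. Include the heterozygous candidates.
5. Compare the double heterozygote with each single heterozygote, keeping lethal alleles over a balancer. For a true pair, expect only the double to pass.

For a line that is already established, cross it to wild type and score verified heterozygotes of the founder's sex at the original dose. If none survive, look for a partner in the earliest material. If any survive, the recreated allele distinguishes real dominance from a partner that is still present.

For your new screen, collect DNA from the first broods, turn off the homozygous-only filter, and make reproducing the founder's phenotype in rebuilt heterozygotes your stopping point.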